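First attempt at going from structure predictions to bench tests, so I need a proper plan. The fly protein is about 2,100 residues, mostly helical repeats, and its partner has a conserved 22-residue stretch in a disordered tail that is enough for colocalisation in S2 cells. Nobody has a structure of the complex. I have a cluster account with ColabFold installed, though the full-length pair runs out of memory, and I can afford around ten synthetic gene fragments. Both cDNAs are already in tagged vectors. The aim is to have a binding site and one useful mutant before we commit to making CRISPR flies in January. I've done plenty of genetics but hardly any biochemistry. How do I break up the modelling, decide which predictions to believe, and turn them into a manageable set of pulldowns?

Model the 22-residue stretch against overlapping pieces of the large protein, then test the best site with mutations on both sides. Save most of your gene fragments for those mutants.

1. Predict the large protein alone, or check the AlphaFold database, noting any places where it folds back on itself. Divide it into 500 to 700 residue windows overlapping by about 200, cutting between repeats.
2. Run each against the motif plus ten flanking residues per side, using AlphaFold-Multimer with five models and three seeds. Rerun promising windows with shifted boundaries and a few insect orthologue pairs. If the repeats form separate domains, model each alone too, since several may bind.
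3. Believe a site when the same pose recurs, peptide pLDDT exceeds about 70, interchain PAE is below roughly 5 to 10 Å, and conserved residues meet a conserved surface. An ipTM above 0.7 is encouraging, but lower scores don't exclude binding. Reject sites on core surfaces exposed only by your cuts, but keep those merely covered by a distant domain.
4. Meanwhile, establish the pulldown with your existing constructs in S2 cells, since colocalisation doesn't prove binding. Lyse in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40 and protease inhibitors. Bind to tag beads for two hours at 4°C and wash three times quickly. Include tag-only and motif-deleted controls, and blot inputs and bait.
5. Clone the best two windows and a predicted non-binder by PCR and test each against the partner.
6. Spend about five synthetic fragments on single or double substitutions in the winning site and two on the motif's buried residues, keeping three spare. Choose exposed pocket residues and introduce charge or bulk, leaving the helical core alone.
7. Move the best two mutants into the full-length protein. You want normal expression with loss of both binding and colocalisation in three experiments, ideally retaining another partner. If a mutation disables the fragment but full-length binding persists or rises, your site may still be right. There could be others, perhaps exposed by the mutation opening the protein. Test the remaining windows and check that the motif mutant abolishes this binding.

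If nothing models convincingly, screen all the windows by pulldown. If binding is too weak, concentrate bacterially expressed GST-motif on beads as bait. For January, the motif mutant is a good fallback allele, especially if several sites bind, and matching phenotypes from both sides would be your strongest evidence.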